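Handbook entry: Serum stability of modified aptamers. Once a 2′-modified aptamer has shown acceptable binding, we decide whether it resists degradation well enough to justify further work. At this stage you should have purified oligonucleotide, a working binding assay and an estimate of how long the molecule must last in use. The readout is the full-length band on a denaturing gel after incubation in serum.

A quick verdict from one serum can reject a good molecule or pass a weak one, because half-lives can differ more than tenfold between human sera.

1. Obtain at least three independent human sera, without heat inactivation. Keep them separate, since pooling conceals their differences.
2. Include a chemically similar, clinically validated benchmark, such as pegaptanib's oligonucleotide, with matching PEG status and, ideally, end protection. Unmodified RNA vanishes too quickly to calibrate anything.
3. Incubate both molecules identically in every serum at 37 °C. Sample at zero and from 5 minutes to 24 hours, since reactive serum can act within minutes.
4. Fit the intact fraction to exp(−kt) and calculate half-life as 0.693/k. Divide candidate by benchmark within each serum, so that both face the same nucleases.
5. Proceed if the ratio reaches 1 in the most reactive serum, survival in ordinary sera suits the application, and binding persists. Redesign if the candidate is reproducibly worse.

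This working rule has limited evidence behind it, so repeat close calls independently.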